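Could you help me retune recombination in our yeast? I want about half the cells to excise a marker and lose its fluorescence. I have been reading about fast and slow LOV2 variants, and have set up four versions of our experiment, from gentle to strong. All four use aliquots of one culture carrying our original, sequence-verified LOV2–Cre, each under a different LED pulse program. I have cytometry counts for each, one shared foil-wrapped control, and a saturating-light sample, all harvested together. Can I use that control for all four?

A hasty comparison would get the background wrong if your four versions were different LOV2 mutants. Mutations that change recovery often raise dark activity, and can shift a fusion's shutoff much less than expected, so each mutant needs its own measurements. That evidence comes from one fusion and is mixed across labs, so check it directly if you ever make such mutants.

Your four samples, however, contain the same protein and come from the same culture. Only the lamp program differs. The shared control is the right baseline, and you can go ahead with an ordinary dose calibration.

1. Apply the same cytometry gates to every sample, and calculate the fraction that has lost fluorescence. Allow the same outgrowth time in every run, long enough for the existing fluorescent protein to dilute away.

2. Take the foil-wrapped fraction as the dark value for all four programs, and report it once. It includes whatever excision occurred before you split the culture.

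3. Use the saturating-light sample as the ceiling. It may fall short of 100%, for example if some cells have lost the Cre plasmid.

4. Calculate induction for each program as (light − dark)/(ceiling − dark). Keep the raw fractions too, since your target is half of all cells. That target corresponds to an induction of (0.5 − dark)/(ceiling − dark).

5. Choose the program closest to the target. If two bracket it, hold the intensity and pulse period fixed and adjust the total exposure time.

6. Keep the temperature constant, since warming can increase recombination substantially.

7. Confirm the chosen setting in independent cultures, each split into a dark aliquot and a lit one.

You do not need a variant screen or a fit of deactivation rates to answer this question.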